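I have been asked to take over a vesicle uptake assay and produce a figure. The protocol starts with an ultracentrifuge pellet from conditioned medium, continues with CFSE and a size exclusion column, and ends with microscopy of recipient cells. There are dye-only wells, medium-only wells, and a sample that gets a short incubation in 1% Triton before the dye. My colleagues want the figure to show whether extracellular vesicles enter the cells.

A green dot appears when enough labeled protein collects in one place. Anything that pellets, reacts with CFSE and elutes early could supply it, including aggregates and vesicles that withstand Triton. I should therefore be ready for almost undiminished fluorescence after detergent, even with empty-looking dye and medium wells.

My first job is to see what the treatment leaves behind. I will put both eluates through particle counting, fluorimetry and electron microscopy. Intact bilayers would send me toward more detergent and more time. Fluorescent particles without bilayers would send me toward a density gradient. The evidence is slim and neither fix is assured, so I will remeasure afterward.

I will keep starting amounts and dosing volumes equal, and use dilutions to check that I can see a decline. My summary will be 100 × (treated − dye-only) / (untreated − dye-only), with an interval across independent preparations. Near zero, I can argue for a detergent-sensitive source. Near 100, I have not ruled out uptake, but my legend must say cell-associated CFSE-labeled material.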